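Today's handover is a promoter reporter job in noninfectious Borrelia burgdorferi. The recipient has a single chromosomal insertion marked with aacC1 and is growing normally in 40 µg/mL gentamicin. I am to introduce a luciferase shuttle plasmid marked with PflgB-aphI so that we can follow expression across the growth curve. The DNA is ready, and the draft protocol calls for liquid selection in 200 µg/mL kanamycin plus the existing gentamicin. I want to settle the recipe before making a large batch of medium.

What matters is whether the recipient can already grow in the drug I am about to add. With this pair of antibiotics, that concern arises when PflgB-aphI goes in first. It can make cells about four times more tolerant of gentamicin, moving the inhibitory concentration from roughly 20 to 80 µg/mL, so a later selection at 40 lets the parent through. For that order I would use 80 or more and titrate the marked parent in advance.

Here, though, the resident gene is aacC1 and the new drug is kanamycin. The protection runs in only one direction, and aacC1 does not make cells less sensitive to kanamycin. Any cell that misses the plasmid should therefore be stopped by the ordinary dose. Gentamicin is only maintaining selection for the insertion that every cell already has, so increasing it would do nothing to distinguish transformants.

The draft can stand. I will make the medium with 200 µg/mL kanamycin and 40 µg/mL gentamicin, include my routine no-DNA culture, and screen the outgrowth for the reporter by PCR.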